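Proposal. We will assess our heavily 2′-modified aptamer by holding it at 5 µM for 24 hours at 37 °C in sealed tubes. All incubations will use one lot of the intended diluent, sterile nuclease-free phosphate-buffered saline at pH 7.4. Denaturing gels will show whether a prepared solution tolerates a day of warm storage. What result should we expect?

Review. A single lot and a single deadline made me pause, since an unmeasured component of a batch can govern an outcome. A virus stock, for instance, can make its strain look feeble, probably through defective particles that titration misses. For modified aptamers, differing nuclease activity can shift half-lives more than tenfold between human sera, which is why serum tests need several sources and a clinically validated benchmark.

That variation requires nucleases, and your diluent has none. Uncatalysed cleavage is slow at this pH, so I expect essentially all of the aptamer to remain full length. Use the one lot, compare the starting and 24-hour samples, and report storage stability as planned.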